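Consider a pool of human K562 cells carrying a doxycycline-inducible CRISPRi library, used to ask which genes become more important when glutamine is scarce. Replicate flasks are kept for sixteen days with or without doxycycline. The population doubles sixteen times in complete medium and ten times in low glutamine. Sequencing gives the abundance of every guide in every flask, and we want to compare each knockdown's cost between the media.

Most people would first divide each log2 fold change by population doublings. To see what this assumes, let a strain double n times while its culture doubles m times. Its abundance moves from b, estimated by the uninduced mean, to x = b × 2^(n − m). The fold change is therefore n − m, which is proportional to m only while relative growth stays constant. Knockdown lag, escapers and count floors can all spoil that proportionality, creating apparent glutamine effects.

If plotting complete-medium against low-glutamine fold changes does not give a line of slope 1.6, invert the equation, using counts per million and a pseudocount: n = m + log2((x + 0.5)/b). Assuming most guides at each depletion level act alike in both media, any smooth trend between samples is distortion. Cyclic LOESS on one matrix of all induced samples removes it, leaving n*. Running the equation forward, b × 2^(n* − m), then rescaling to original totals and rounding, supplies counts for an interaction test. If their fold changes now have slope one, model induction as binary, since using generations would correct twice.

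That assumption can erase true global effects, and practical validation is limited, so check hits in individual lines.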